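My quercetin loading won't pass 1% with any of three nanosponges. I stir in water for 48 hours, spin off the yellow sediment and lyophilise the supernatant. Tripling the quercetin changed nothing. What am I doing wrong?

Most likely too little quercetin is dissolving, and you are also throwing product away with the yellow sediment. Tripling the drug changed nothing because quercetin dissolves at only a few µg/mL and the water was already saturated. Most cyclodextrin nanosponges are insoluble, so the spin brings down the loaded carrier along with undissolved quercetin, leaving only fines and soluble material to lyophilise.

To check, put blank nanosponge through the same stir and spin, then dry and weigh both fractions. Also extract your yellow sediment with ethanol and read it near 370 nm to account for the drug, bearing in mind that this counts both free and bound quercetin.

I'd tackle the causes in this order:

1. Too little quercetin is dissolved. Load from absolute ethanol, which can raise loading severalfold. It weakens cavity binding, but having far more drug in solution to enter the network seems to matter more. Test a little of each polymer first, since carbonate networks are a good start but pyromellitic ones can turn sticky. Stir 100 mg of carrier in 20 mL of 10 mg/mL quercetin, using less drug if it won't dissolve completely, for 48 hours at room temperature in the dark. The gain depends on the polymer, so run water and 50% ethanol alongside with the same recovery.
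2. You are keeping the wrong fraction. If most of the blank ends up in the pellet, filter off the solid and dry it for about three days at 25 °C. Save the ethanol filtrate, which holds most of the drug. The supernatant method only suits soluble or finely colloidal carriers.
3. Degradation or incomplete extraction is lowering the result. Quercetin oxidises in neutral and alkaline water, so keep aqueous runs at pH 4 to 5 under foil. For the assay, sonicate in ethanol or DMSO and repeat until no more colour comes out.

If uptake stays low, use solvent evaporation. Dissolve 10 mg of quercetin in about 10 mL of ethanol, add 90 mg of carrier, stir for a few hours and dry under vacuum. That gives about 10% content by design. Whichever route you use, compare the product with a physical mixture by powder diffraction or DSC to check that you haven't simply deposited crystals.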